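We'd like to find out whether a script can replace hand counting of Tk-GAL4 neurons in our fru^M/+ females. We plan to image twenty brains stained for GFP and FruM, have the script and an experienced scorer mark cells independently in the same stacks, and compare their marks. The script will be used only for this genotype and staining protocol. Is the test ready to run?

Your flies carry a transforming allele opposite a normal one, an arrangement that can mislead if the animals are assumed to be fully transformed. Indeed, fru^M/+ females develop fewer of these neurons than males, while fru^M/fru^4-40 females reach male numbers with the same single FruM-producing copy. The reason isn't known.

That shortfall causes an error when the count is taken as a measure of everything FruM can specify. You are asking whether two methods agree on the same image. A neuron that never formed is absent for both script and scorer, so it cannot create a disagreement, and your test brains represent the ones the script will later see.

Go ahead with these females. Match the marks cell by cell, and report missed cells and false detections separately.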